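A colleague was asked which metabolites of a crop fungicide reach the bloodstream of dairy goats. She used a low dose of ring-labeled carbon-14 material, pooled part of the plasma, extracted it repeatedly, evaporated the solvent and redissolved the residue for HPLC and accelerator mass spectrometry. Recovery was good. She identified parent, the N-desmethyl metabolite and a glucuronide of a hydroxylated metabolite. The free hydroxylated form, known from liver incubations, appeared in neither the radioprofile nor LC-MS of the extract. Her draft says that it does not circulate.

Radioactivity recovery follows the label, whichever molecule happens to carry it. A metabolite that breaks down on the bench is counted as its product, and when that product is expected anyway, nothing looks wrong. Here, an N-hydroxymethyl metabolite could have lost formaldehyde and joined the N-desmethyl peak. Her LC-MS result cannot settle this, because it came from the same extract. For now, the draft supports only "not detected in processed extracts."

She should complete the following steps, of which the third matters most.

1. Set aside frozen plasma that has never been pooled or processed.
2. List the metabolites known from incubations and earlier animal samples, with their likely breakdown products. The glucuronide is a reason to seek its precursor, though it does not prove that the precursor circulates.
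3. Thaw aliquots spanning the profiled period and perform one cold protein precipitation with no evaporation. Run them promptly by high-resolution LC-MS alongside the original extract. Search for every candidate, including those 15.995 Da above and 14.016 Da below parent, and verify retention times and fragmentation.
4. Compare metabolite-to-parent signal ratios. Disappearance after full processing indicates an artifact. To see what the metabolite becomes, spike a standard or incubate into blank goat plasma and apply both procedures.
5. If validated assays exist, calculate assay AUC divided by radioprofile AUC over the same interval for parent and the N-desmethyl product. A clearly smaller ratio for the product suggests inflation. Similar ratios leave room for conversion that is slight or common to both methods.
6. Describe anything seen only in fresh aliquots as circulating but unquantified, and its product as a possible combined total. A concentration requires a calibrated, stability-controlled assay, because LC-MS response varies between compounds.

Experience with this artifact is limited to one drug, so her conclusion may yet hold. If the spiked metabolite survives both storage and workup, its missing peak does support a level below the detection limit.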